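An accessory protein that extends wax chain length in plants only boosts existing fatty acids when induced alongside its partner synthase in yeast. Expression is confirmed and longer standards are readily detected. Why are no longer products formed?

Your induction conditions may conceal extension. Some pairs only boost existing products under GAL1 yet make longer chains under the constitutive GPD promoter. Express both genes from GPD in a wild-type diploid, in selective glucose medium at 30 °C for 72 hours, with empty-vector and single-gene controls. Change promoter, sugar and time together, since which matters is unclear.

Otherwise, the partner synthase may set the limit, as CER2-like proteins extend the range of only particular KCSs. Test yours with Arabidopsis CER6, alongside CER6 plus CER2, which should give C30. If yours extends with CER6, screen other KCSs from your plant.

The required precursor may also be scarce. If your protein acts on C30 and the cells mostly stop at C28, add CER6 and CER2 to supply it, since feeding such long acids works poorly.

If nothing helps, add the plant KCR, HCD and ECR, as the yeast equivalents may cooperate poorly, or test the pair in Nicotiana benthamiana. Use untagged proteins, because tags can impair function despite good expression.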